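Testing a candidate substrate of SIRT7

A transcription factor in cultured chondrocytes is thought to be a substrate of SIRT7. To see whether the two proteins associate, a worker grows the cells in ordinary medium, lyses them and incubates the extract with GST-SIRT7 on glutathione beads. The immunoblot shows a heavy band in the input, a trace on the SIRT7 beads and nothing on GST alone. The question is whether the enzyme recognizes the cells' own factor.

This blot cannot exclude binding. Deacylases often grip substrate more tightly than product, and cellular sirtuins may have stripped the factor before harvest. The input reports abundance, not acylation, and inhibitor added at lysis cannot replace lost groups.

Repeat the pull-down after treating the living cells with 10 mM nicotinamide for 24 hours, adjusting the exposure against acylation, abundance and viability. Process vehicle-treated dishes alongside, retain the GST controls, omit NAD⁺, and divide each bound signal by its own input. Increased capture suggests a substrate relationship without proving it. Supporting evidence is limited, so confirm that acylation rises on the immunoprecipitated factor.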